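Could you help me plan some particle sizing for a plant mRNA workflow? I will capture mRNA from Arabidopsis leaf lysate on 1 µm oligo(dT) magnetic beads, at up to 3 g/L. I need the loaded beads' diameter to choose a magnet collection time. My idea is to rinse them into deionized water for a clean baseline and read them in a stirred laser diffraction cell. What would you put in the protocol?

First find out which liquid keeps your beads single, because a water baseline may be a measurement of clumps. Lab-coupled oligo(dT)25 MyOne beads carrying purified polyadenylated RNA of about 900 bases gather into clumps of several micrometres within minutes in stirred water. In stirred high-salt SDS buffer, they stay single at up to about 4 g/L. Neither outcome is established for mixed leaf transcripts or lysate, so check your own material.

1. Make lysis/binding buffer with 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, adjusted to pH 7.5. If your process uses another buffer, test that one.
2. Split an expendable batch of loaded beads. Wash half thoroughly into water and half into buffer. Detergent carried into the water could conceal clumping.
3. Bring both to 3 g/L, your highest concentration.
4. Probe-sonicate both alike, using 52.3 kW/m³ in 0.4 L for 1 minute as the reference dose, and stir them identically.
5. Measure size immediately, at 5 minutes and at 20 minutes. Dilute each sample in its own liquid and compare it with the nominal 1 µm.

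If only the water sample grows, work in buffer. If the buffer sample grows, follow size throughout every run. If neither grows, water will do for sizing at that concentration and over that period. This comparison reveals clumping but does not tell you its cause.

Sonicate before later tests and after cold storage, since stirring is unreliable for redispersing stored beads. When you want intact mRNA, do so before capture, as the probe could damage it.

Clumps reach a magnet sooner than single beads and could tempt you into too short a collection time. Set the final time in the actual lysate, monitoring bead size as you go.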